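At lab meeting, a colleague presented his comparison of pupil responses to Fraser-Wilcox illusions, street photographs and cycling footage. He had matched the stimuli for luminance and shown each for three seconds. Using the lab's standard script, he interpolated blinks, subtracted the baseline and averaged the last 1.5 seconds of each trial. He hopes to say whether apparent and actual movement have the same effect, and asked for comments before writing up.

The preprocessing is reasonable, but the averaging window needs to change. The script treats half of each trial as disposable light reflex, although category differences can emerge around 350-500 ms when luminance is matched. An illusion-related constriction could be largely over before his measurement starts, making opposite initial responses look alike.

He should rerun every condition with the baseline-corrected 0-3 s mean as the main result. He should also obtain b from diameter = a + b × time at about 400-650 ms and compare it within observers, with negative values marking constriction. That interval has only slim backing and depends on the display, so a pilot check is worthwhile. The paper should include complete curves, early and late means with the split chosen before reanalysis, and a note on whether excluding the first second matters.

Before attributing any dip to perceived movement, he needs non-illusory patterns resembling his illusions in luminance, colour, shape and ideally contrast and spatial frequency. Ratings taken after recording would also let him compare equally steady fixators who experienced one image differently.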